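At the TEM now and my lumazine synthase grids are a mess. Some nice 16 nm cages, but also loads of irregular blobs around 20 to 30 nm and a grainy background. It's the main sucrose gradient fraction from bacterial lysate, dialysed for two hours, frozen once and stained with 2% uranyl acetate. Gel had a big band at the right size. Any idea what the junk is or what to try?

My best bet is ribosomes and their subunits for the blobs, and leftover sucrose for the grain. Ribosomes are that size and can overlap the cages on a gradient, while their many small proteins are easily missed beside one big band.

While you're there, dilute about fivefold and make another grid, washing on three drops of water before staining. That removes sucrose and any phosphate, which precipitates uranyl acetate. If the background clears but the blobs stay, check A260/A280. Clean protein is around 0.6, whereas 1.5 or more points to ribosomes, unless your cages package RNA.

For the next prep, treat with 10 mM EDTA and about 50 µg/mL RNase A for an hour at room temperature, then run Superose 6 or Sephacryl S-400, which also removes sucrose. If it's the Aquifex enzyme, heating the lysate at 70 to 75 °C for 20 minutes and spinning clears most host material, though test engineered variants first. Anion exchange is a good fallback, or first choice if RNA cargo matters.

A low ratio would suggest freeze-damaged cages or membrane fragments. Spin at 16,000 g for ten minutes and compare with a never-frozen sample when you can. If that looks clean, store at 4 °C from now on.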